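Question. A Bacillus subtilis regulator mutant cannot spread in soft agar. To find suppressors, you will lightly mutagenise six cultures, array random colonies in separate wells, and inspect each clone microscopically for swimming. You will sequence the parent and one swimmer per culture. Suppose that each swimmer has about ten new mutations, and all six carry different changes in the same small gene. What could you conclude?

Model answer. The argument rests on recurrence, which can mislead when a procedure rewards something besides repair. Wherever lineages compete, generally useful mutations can accumulate alongside suppressors. At an expanding soft-agar edge, for example, even wild type can acquire mutations that probably hasten spreading.

That requires a race which enriches the faster cells. These clones, however, are picked at random, kept apart and simply observed. Swimming faster earns no extra descendants, and a clone is chosen only because it swims where its parent cannot. With so few mutations per genome, six independent hits in one small gene are also very unlikely to be passengers.

The usual reading therefore holds, and the gene is a strong suppressor candidate. Rebuild one allele in the unmutagenised parent and test for restored swimming.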